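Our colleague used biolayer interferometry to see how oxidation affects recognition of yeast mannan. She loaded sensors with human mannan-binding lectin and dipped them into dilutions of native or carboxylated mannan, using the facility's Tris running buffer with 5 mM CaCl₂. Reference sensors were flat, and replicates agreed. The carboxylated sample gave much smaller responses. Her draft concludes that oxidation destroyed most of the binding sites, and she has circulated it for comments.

Repeat both dilution series at 5, 30 and 100 mM CaCl₂ before keeping that conclusion. Use the same level for baseline, association and dissociation, with fresh references for each buffer. This lectin can bind carboxylated mannan disproportionately poorly at 5 mM, and good replicates cannot reveal that. Having far more calcium than carboxylate is no protection, because the effect does not require depletion.

At a fixed association time, divide the carboxylated concentration by the native concentration giving an equal, unsaturated, reference-subtracted response. If this ratio shrinks while the native curve holds steady, the draft has counted a buffer effect as damage. Make the main comparison at the lowest calcium level where the ratio flattens, extending the series if needed, and present all levels.

Some loss will probably remain. The evidence for recovery is narrow, so its size on these sensors must be measured. Confirm that excess EDTA abolishes binding, and check whether 5 mM calcium with 75 mM added NaCl mimics 30 mM, which would suggest screening. Even the residual gap does not count destroyed sites.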